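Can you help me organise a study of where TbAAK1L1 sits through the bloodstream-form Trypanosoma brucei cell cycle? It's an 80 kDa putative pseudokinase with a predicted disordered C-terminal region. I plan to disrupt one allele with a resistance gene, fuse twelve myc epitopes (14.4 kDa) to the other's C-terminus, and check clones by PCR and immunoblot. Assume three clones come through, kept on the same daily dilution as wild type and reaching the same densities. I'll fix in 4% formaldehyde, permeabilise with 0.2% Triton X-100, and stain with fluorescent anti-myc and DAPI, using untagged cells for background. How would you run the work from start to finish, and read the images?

Tagging the only copy could impair the cells, but three clones matching wild-type growth argue against any meaningful sickness, so proceed.

Confirm both alleles by PCR and a roughly 94 kDa band by immunoblot. Fix log-phase cells, settle them onto slides, permeabilise, block and stain. Collect z-stacks with identical settings for tagged and untagged cells.

Stage roughly 200 cells per clone by DAPI, counting kinetoplasts (K) and nuclei (N): 1K1N, elongated-kinetoplast 1K1N, 2K1N, then 2K2N, noting cleavage furrows. Score signal position and intensity relative to the nucleus, kinetoplast and flagellum. Report the above-background pattern shared by all three clones at each stage as tagged TbAAK1L1's cell-cycle localisation.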